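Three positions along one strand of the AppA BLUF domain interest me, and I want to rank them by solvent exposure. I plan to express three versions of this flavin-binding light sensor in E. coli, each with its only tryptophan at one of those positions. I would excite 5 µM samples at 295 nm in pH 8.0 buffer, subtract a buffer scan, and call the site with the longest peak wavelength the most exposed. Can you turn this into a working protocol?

Add a fourth construct with no tryptophan at all. Even with every tryptophan replaced, this domain fluoresces substantially near 345 nm under 295 nm excitation. That light survives buffer subtraction and pulls each apparent peak towards 345 nm. The dimmest tryptophan is affected most, so your ranking could come out wrong.

1. Scan buffer, the three mutants and the tryptophan-free protein at 295 nm excitation, matching protein concentration, pH and instrument settings. This comparison matters most. Use ordinary peak analysis only for mutants beside which the control's emission above buffer is negligible.

2. If the control emits appreciably, repurify it. Loss of the signal points to a contaminant, in which case purify all four proteins that way and compare them again.

3. If the signal stays, follow the control's emission and 295 nm absorbance from about pH 6 to 9, keeping to the range where it is folded. Ionized tyrosine is the likely, though unproven, source, and a reversible rise in both readings would support it. If you see that rise, try a lower pH at which the domain still works and measure the background again.

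4. If background remains, put 7-azatryptophan at each site. Grow an E. coli strain that cannot make tryptophan, carrying your construct, and wash the cells three times. Starve them of tryptophan for 30 minutes at 30 °C, incubate with the analogue for 15 minutes, cool to 18 °C for 30 minutes, and induce with 0.8 mM IPTG.

5. Excite the labelled proteins at 310 nm and record the band around 380 nm. In this domain, labelled protein gives a clear band there and unlabelled protein gives none. Include an unlabelled sample at each excitation wavelength you use.

6. Test each labelled mutant's light-induced spectral shift and dark recovery rate. The label preserves both in the AppA domain, with small changes to the flavin spectrum, and this step confirms it for your positions.

Order the tryptophan-free construct with the other three, and measure it before ranking any site.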